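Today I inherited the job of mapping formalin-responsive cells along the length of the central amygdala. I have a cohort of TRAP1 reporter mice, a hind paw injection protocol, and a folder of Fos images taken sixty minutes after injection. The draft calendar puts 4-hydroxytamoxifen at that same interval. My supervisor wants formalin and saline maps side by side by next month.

What else will these neurons respond to? My grip and my needle will both induce CreER, which lingers, so copying the Fos interval could label my own procedure. I should expect extra saline labeling even at two hours, but little at five, when formalin is still driving activity. I'll inject paws at 10:00 and dose at 15:00, accepting that I may lose acute-only cells. Five hours isn't a proven optimum, so I'll first test both treatments at both delays against drug-only mice, choosing whichever leaves saline near baseline and formalin high.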